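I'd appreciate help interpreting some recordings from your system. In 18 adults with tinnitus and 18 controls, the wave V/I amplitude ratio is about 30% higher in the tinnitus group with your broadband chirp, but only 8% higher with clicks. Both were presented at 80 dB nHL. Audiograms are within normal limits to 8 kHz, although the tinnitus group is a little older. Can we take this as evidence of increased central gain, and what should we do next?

Not yet. My best bet is a peripheral difference between the groups, exaggerated by the chirp. At 80 dB nHL, a standard broadband chirp overcompensates for cochlear delay, and spread of excitation can leave wave I small and poorly defined. Its early low frequencies probably desynchronize the cochlear base, on which wave I depends more than wave V, so the ratio can rise without any central change. A small denominator makes the ratio unstable, so I'd trust the click result more, and 8% with 18 per group could easily be noise. A level-specific chirp reduces this problem and a bass-weighted one is likely to worsen it, so check which version you used.

The likeliest underlying difference is age or hearing loss above 8 kHz. Both reduce wave I more than wave V, raising the ratio regardless of tinnitus, and the two stimuli may be affected differently. Synaptopathy could do the same. Also check sex balance, which affects amplitudes.

Start by analysing waves I and V separately, with peaks picked blind to group and residual noise measured for every recording. A smaller wave I with preserved wave V is compatible with central compensation but doesn't establish it, because wave V draws on more of the cochlea. A larger wave V with a comparable wave I would be more persuasive. Plot individual values to see whether a few tiny wave I amplitudes drive the 30%, and avoid simply dropping those people, which biases the comparison.

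Then model the log ratio with group, stimulus, their interaction, age and sex, with participant as a random effect. Report confidence intervals. The interaction tests whether the 30% and 8% really differ.

Next, bring participants back for audiometry to 16 kHz, otoacoustic emissions, and noise exposure and hyperacusis questionnaires. Record clicks at 70, 80 and 90 dB nHL as tolerated, at about 11 per second, with ear canal electrodes and at least 4000 sweeps. Add age-matched controls if you can.

If wave V remains larger for a given wave I after accounting for age and high-frequency hearing, you have a reasonable case for gain. For now, report a stimulus-dependent ratio difference of uncertain origin.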